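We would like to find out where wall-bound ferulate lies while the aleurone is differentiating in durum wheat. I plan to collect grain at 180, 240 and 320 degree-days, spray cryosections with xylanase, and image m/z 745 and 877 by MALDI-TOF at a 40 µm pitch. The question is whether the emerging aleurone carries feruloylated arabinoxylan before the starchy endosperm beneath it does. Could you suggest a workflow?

A quick image of those masses could label acetyl-rich walls as ferulate-rich. Xylanase can release intense acetylated oligomers from young wheat, and the ones at 743 and 875 spill their M+2 isotopes into your two channels. In one wheat cultivar at about 245 degree-days, and perhaps more widely, the feruloylated peaks cannot be made out with xylanase alone, whereas they can once acetylxylan esterase is added. Plan on both enzymes, and verify the choice at each of your durum stages.

Cut consecutive 60 µm sections. Treat one set with desalted GH11 endoxylanase at 4.6 U/mL and the other with that enzyme plus desalted Orpinomyces CE6 esterase. Deposit 0.3 µL/mm², then allow 3 h at 40 °C in a humidity-saturated box before applying matrix.

Spend most of your effort on the esterase dose, which you must determine yourself. Look for ladders of 42 Da steps in the xylanase-only average spectrum, and add progressively more esterase to the matching sections until none are left. If 745 and 877 are still clear of the noise, fix the dose there. If they fade out with the ladders, make no ferulate assignment. Test the preparation on mature grain in that event, since it is not certain to leave all ferulate in place.

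Keep this pairing even if you gain access to higher resolution. The esterase possibly supplies some of these ions through its own action, in which case separating isotopes would not recover them.

Next, inspect single pixels. Section averages may put the targets below about 1% of the nonferuloylated signal, which could be inadequate at 40 µm. Save the xylanase-only images for acetylation, which the second enzyme destroys.

Unless individual pixels prove reliable, outline the aleurone band and underlying endosperm on an optical image, and compare their averaged two-enzyme spectra at each stage.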